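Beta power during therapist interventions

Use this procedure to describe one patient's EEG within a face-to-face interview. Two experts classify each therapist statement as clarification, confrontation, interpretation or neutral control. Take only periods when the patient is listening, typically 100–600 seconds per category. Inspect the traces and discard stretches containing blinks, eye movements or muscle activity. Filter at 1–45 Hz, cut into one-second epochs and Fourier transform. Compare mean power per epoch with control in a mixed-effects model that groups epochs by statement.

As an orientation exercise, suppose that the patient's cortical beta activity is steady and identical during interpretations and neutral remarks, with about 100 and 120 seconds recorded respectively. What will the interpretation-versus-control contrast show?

Interpretations might provoke more blinking or movement, so that more of their recording is discarded. For this to bias the contrast, the discarded stretches would have to differ in cortical beta from those retained. Here beta is steady, so any clean second estimates the same value. The comparison also uses mean power per epoch, which does not grow or shrink with the number of epochs. Heavier rejection, like starting with 100 seconds against 120, only makes that mean somewhat less precise. The contrast will therefore be close to zero, with a confidence interval that will usually include zero, indicating no difference in beta power between interpretations and neutral remarks.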